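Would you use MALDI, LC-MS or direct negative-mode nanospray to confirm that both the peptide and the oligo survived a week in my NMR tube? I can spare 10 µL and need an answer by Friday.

LC-MS would be my choice, provided someone can run an established oligo method before Friday. It removes the NMR buffer salts and separates breakdown products, and the UV trace estimates how much is still intact. Plan on two injections, since the partners need different conditions.

1. Assuming at least 100 µM of each, dilute 2 µL to about 5 µM in nuclease-free water for each run and freeze the rest. If the sample is in D₂O, this also lets the labile deuterium exchange out.

2. For the peptide, inject 10 to 20 pmol onto C18 in positive mode, with 0.1% formic acid and roughly 2 to 60% acetonitrile. Very basic peptides can elute with the salts, so check the front.

3. For the oligo, inject 20 to 50 pmol in negative mode with detection at 260 nm. Typical conditions are 15 mM triethylamine and 400 mM HFIP with a methanol gradient, at 60 °C to break up the complex.

4. Run the original stocks alongside if you have them, so that synthesis impurities aren't mistaken for damage.

Look for shorter fragments of both, plus gains of 16 Da for peptide oxidation and 1 Da for deamidation.

If no oligo method is available, use MALDI after desalting on C18 tips, with CHCA for the peptide and 3-HPA with ammonium citrate for the oligo. It takes an afternoon and shows whether full-length material remains, but is poor at telling you how much. I'd choose direct nanospray only if you also want to see the complex, since it needs thorough desalting and negative mode alone may miss the peptide. In that mode, D₂O can suppress the peptide while sparing the oligo, even after desalting, so an intact peptide could seem to have degraded. Exchange into ammonium acetate made in H₂O and record both polarities.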